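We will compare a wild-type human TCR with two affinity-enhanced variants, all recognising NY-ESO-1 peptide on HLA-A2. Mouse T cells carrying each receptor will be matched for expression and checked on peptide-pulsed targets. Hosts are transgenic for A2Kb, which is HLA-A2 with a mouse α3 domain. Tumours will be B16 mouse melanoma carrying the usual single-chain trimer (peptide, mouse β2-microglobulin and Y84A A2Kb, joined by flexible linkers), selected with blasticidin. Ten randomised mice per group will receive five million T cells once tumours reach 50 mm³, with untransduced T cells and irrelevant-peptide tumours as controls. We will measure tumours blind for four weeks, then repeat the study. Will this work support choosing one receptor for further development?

Your hosts could in principle reject the tumours regardless of treatment, since the peptide and blasticidin resistance protein are foreign. However, they are tolerant to A2Kb, and the untransduced group will reveal background rejection. Antigen could also be lost once selection stops, but every group starts with the same line, so that should mainly shorten responses. Unequal receptor levels are already covered by your matching, and the mouse α3 domain lets mouse CD8 assist all three receptors.

What does change between your check and your experiment is the antigen itself. Pulsed targets carry free peptide in a normal groove, where tyrosine 84 helps close one end and bonds to the peptide's terminal carboxylate. In the trimer, that carboxylate becomes a bond to the linker, and Y84A opens the groove to let the linker out. The natural NY-ESO-1 peptide already has a weak cysteine anchor at that end, so it may sit differently when tethered. Blasticidin resistance and surface HLA staining would not reveal this.

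If any distortion affected all three receptors equally, the ranking would survive. But the variants owe their affinity to altered contacts with the native surface, and a small shift could cost one of them far more than another. A receptor could therefore pass on pulsed cells and fail against your tumours for reasons irrelevant to patients. Irrelevant-peptide tumours test only specificity, and repeating the study would reproduce the same bias.

As it stands, I would not choose a receptor from this work alone. Trimers often behave faithfully, so I cannot say the ranking will be wrong, but I am confident the design could not tell you if it were. Before injecting mice, compare all three receptors for killing and cytokine release against your trimer line and B16 expressing untethered A2Kb with full-length NY-ESO-1. If all recognise the trimer and the rankings agree, proceed. Otherwise, use the untethered line for the tumours, provided it presents the peptide well enough to be killed.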